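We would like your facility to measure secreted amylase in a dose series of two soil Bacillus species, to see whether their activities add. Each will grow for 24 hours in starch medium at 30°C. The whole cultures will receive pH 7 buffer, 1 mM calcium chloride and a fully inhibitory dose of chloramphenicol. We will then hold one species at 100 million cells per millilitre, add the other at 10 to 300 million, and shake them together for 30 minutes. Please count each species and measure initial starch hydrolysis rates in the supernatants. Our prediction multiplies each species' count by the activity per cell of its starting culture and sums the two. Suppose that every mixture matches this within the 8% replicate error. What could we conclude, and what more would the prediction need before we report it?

A match would suggest that the two activities add, but its meaning depends on what could change during mixing. Amylase levels in a growing culture reflect synthesis and secretion balanced against degradation, and a neighbour could alter these through competition, signalling or repression by released sugars. Here the enzyme accumulated separately for 24 hours, and chloramphenicol prevents new synthesis. The experiment therefore tests mixtures of existing enzymes.

Activity per cell might seem an unsafe multiplier for an extracellular protein. However, whole cultures are mixed, so each dose of cells brings a proportional dose of enzyme. Growth cannot appreciably shift that ratio under full inhibition, and substantial lysis would tend to separate the counts from the activity and spoil the match.

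Existing proteases could still destroy amylase, cells could adsorb it, and enzymes with different cleavage patterns could cooperate or compete for starch. Any large net effect would appear as a departure from the sum, and cancellation across a thirtyfold dose range is implausible. Assay saturation would likewise bend the series. Buffer and calcium limit changes in enzyme conditions, while initial rates minimise substrate depletion and further product accumulation.

Resolution is weakest where one species contributes little. With equal activities per cell, the lowest dose supplies 10/(100 + 10), or about 9%, of the total, which is close to the error. Mixtures with comparable contributions consequently carry most of the evidence.

The prediction needs no additional term or experiment. Given the supposed match, it can be reported with high confidence that the previously secreted amylase activities add, within the 8% replicate error, over the tested doses after 30 minutes with protein synthesis blocked. That conclusion does not extend to how much amylase the species would produce when growing together.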